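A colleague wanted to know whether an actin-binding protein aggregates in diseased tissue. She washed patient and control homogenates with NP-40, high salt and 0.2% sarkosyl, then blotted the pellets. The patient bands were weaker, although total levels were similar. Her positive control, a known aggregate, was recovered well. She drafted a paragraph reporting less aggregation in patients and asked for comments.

Most people would start by comparing those bands, but these washes leave actin behind, probably with its normal partners. Losing that functional pool can halve the signal even while aggregates become more common. The positive control cannot reveal this.

She should strengthen the preparation on pilot tissue until actin is undetectable in the pellet and a known aggregate still remains, then compare the groups using that fraction. Evidence for such reversals is limited to one protein, so she should blot both preparations. Meanwhile, aggregation is unresolved and could be increased.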